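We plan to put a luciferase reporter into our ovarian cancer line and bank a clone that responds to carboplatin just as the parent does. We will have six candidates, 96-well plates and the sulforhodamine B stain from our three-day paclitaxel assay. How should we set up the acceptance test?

Your clones will pass by showing no difference, so consider when you look. Unequal responses can seem equal while both are still developing. Stimulated horse white cells, for unknown reasons, peak so late that a recording timed for pigs cannot tell slow from weak.

Borrowing the paclitaxel schedule could likewise get a resistant clone banked, probably because carboplatin-damaged parent cells remain stainable for days before dying.

Carboplatin curves can match at 72 hours yet diverge substantially at 120. The evidence is narrow, but tight replicates and success with paclitaxel don't exclude it. Test both exposures in three independent experiments. Try 2,500 to 5,000 cells per well, confirm that untreated wells keep growing, and extend the doses downward. Bank a clone whose IC50 matches the parent's at both times.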